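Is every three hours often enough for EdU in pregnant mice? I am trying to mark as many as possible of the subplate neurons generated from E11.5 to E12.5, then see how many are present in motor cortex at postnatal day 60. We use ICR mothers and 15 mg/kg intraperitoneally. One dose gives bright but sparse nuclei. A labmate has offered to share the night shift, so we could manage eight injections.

Cut back to four injections of 15 mg/kg, six hours apart. Your pups must survive birth and nursing, and that limits the schedule before S-phase coverage does. At this stage, even four-hour spacing can lose almost every pup to stillbirth or abandonment, although it is workable a day earlier. Six-hour spacing allows viable offspring and should still label about five times as many subplate neurons as one dose. The exact survival rate is uncertain, so watch a pilot litter or two through nursing, and check newborn labeling against a single-injection control.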